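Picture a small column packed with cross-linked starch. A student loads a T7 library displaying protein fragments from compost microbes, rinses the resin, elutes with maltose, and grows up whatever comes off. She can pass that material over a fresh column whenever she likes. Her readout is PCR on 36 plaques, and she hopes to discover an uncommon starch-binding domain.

Most people would stop after three passes to protect diversity, but that can leave the binder too scarce to pick. Carbohydrate selection can yield just 15-fold per pass, counting regrowth, so one in 10⁸ becomes only one in 30,000.

She should divide the log of the required rise in odds by the log of the gain per pass. Reaching 10% means a ten-million-fold rise, hence six passes, or eight with a margin. Our 15 is borrowed from coated wells, so she should measure her column's gain using a known binder mixed into insertless phage.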